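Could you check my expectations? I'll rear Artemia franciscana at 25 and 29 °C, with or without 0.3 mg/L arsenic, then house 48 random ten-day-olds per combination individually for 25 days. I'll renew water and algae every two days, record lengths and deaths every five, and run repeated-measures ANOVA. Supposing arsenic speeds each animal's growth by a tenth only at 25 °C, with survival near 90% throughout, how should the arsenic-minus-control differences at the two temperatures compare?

I start with what the measurement responds to, which is the body length of whichever animals are still alive. A group mean can rise because individuals grow or because small ones disappear, so I wonder whether arsenic could mimic faster growth by killing the runts. If it had no growth effect and removed exactly the smallest tenth, the mean would rise by about 0.2 standard deviations, or roughly 2–3% for a length spread of 10–15%. That is the extreme case, with no matching loss among controls. Here survival is near 90% everywhere, so the bias should be much smaller. Individual records also let me check whether the animals that died were already small.

Next I ask what could hide the signal. Artemia growth slows around maturity, and length reflects accumulated growth. If arsenic only hastens the approach to the same adult size, controls will partly catch up, and the final measurement could understate the effect. Measurements every five days from day ten should still capture the period when the treated animals are ahead. Females also grow larger than males, but random selection of 48 should leave only modest imbalances, and recording sex lets me account for them.

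With no growth effect at all, I would expect the arsenic and control curves to overlap at each temperature, even if the warmer animals grew faster overall.

Under your supposition, then, I expect a positive arsenic-minus-control difference at 25 °C and one near zero at 29 °C. The 25 °C gap should be about a tenth of the length gained during active growth, roughly 0.5 mm per 5 mm gained. It may already be present at day ten and may narrow near adult size. That pattern corresponds to an arsenic-by-temperature interaction, with a further interaction with time as the gap changes. Test that interaction directly, since its significance will depend on the scatter among the roughly 43 survivors per group.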